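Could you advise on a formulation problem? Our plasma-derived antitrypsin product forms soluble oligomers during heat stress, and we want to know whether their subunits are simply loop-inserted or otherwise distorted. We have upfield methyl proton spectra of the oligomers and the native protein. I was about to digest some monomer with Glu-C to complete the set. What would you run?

Make the cleaved standard with chymotrypsin, accepting heavy losses as covalent complex. It cuts at P1–P1′, so a complete strand enters sheet A. Glu-C leaves that strand four residues shorter, displacing nearby methyl signals by as much as 0.3 ppm and making ordinary subunits appear distorted.

Digest monomer from the same lot overnight at 37 °C, using one mole of enzyme per 1.5 moles of antitrypsin. Add serine protease inhibitors, isolate the free cleaved form by anion exchange, and record it under the oligomers' conditions. One-dimensional spectra offer few peaks, so interpret agreement cautiously.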